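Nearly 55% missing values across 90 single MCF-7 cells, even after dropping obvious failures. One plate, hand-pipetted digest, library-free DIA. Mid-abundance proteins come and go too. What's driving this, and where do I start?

My best bet is variable recovery from hand pipetting and evaporation. Around 55% missing is not unusual in single cells, but mid-abundance dropout suggests more than detection limits.

Start by reprocessing all 90 together with match-between-runs, ideally alongside a few 10 to 20 cell runs, since separate library-free searches leave avoidable gaps. Search blanks too, to gauge false transfers.

Then plot missingness against total signal, plate position and injection order. Edge effects suggest evaporation, pipetting-order patterns or variable missed cleavages suggest preparation, and decline through the queue suggests LC-MS drift. Dropout tracking sorter scatter suggests cell size.

Next, hand-process a dozen single-cell equivalents of one lysate against repeat injections of pooled digest. If only the wells vary, use one master mix, volumes of at least 1 µL and tighter sealing.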